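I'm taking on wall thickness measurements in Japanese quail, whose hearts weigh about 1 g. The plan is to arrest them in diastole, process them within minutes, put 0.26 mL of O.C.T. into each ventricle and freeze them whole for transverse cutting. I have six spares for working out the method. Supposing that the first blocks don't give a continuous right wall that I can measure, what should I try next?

Decay would be most people's first suspect, but it hardly applies to tissue processed within minutes. I'm more struck by the fact that we load a soft sac with something watery and then chill both until hard. The contents push outward as they freeze, at the very stage when the sac can no longer accommodate them.

That is thought to be why right ventricles of junglefowl and tinamous can split with a single stroke volume of medium. For a heart of M grams, the prediction is 0.175 × M^1.05 mL, so my 0.26 mL is about one and a half stroke volumes, roughly end-diastolic. In quail this is only a suspicion. If it's right, though, the wall would be broken before it met the knife, and I could waste all six spares adjusting the cryostat.

I'll first examine the block face for a split with medium running through it. Then I'll cut the fill to a third, about 0.09 mL per ventricle. That is the half stroke volume that works in those other birds, and it should leave the cavities visible and the wall whole. If tears persist, I'll go lower. If cavities collapse, I'll look for leaks before adding more. Whichever fraction passes will go into every study heart.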